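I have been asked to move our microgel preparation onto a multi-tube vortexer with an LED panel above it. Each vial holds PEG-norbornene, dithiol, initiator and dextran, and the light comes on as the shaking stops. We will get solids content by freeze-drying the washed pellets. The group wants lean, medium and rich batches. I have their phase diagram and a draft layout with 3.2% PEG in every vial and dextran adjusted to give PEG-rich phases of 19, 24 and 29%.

These dry weights will come from droplets cured straight after violent mixing, which seems to partly blend the phases. The diagram describes equilibrium, so solids should instead follow overall PEG, and the draft would probably give me one material three times.

I will use 2.3, 3.6 and 5.2% PEG overall. I need that spread because doubling PEG gives less than double the solids. The diagram still tells me how much dextran keeps each vial well inside the two-phase region, with the dextran-rich phase in excess. Every vial must be lit promptly, since a long wait raises polymer content and eventually ruins the yield.

After washing out dextran and salts, I will swell the pellets in water, pack them identically and divide dry mass by wet mass. Then I can fit solids = a + b × overall PEG and interpolate our recipes.

The blending is an inference from limited evidence, so I will add a second 3.6% vial on another tie-line. If the pair differs in step with the endpoints, our shaker may leave things nearer equilibrium.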